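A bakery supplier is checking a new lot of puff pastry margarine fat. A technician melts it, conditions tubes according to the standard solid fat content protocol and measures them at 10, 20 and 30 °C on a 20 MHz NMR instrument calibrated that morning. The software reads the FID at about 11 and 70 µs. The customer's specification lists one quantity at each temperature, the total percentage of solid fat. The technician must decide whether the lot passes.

**Question 1. When does a simple treatment of the FID give misleading crystal fractions?**

It does so when the solid signal is divided among polymorphs with one curve each. A single sinc misses part of the β/β′ signal, which the Gaussian then reports as α. Restricted distributions fitted to a combined FID-CPMG decay reduce that error.

**Question 2. Does that difficulty affect this lot's assessment?**

It does not, because the specification concerns total solids. No signal is apportioned between α and β/β′, so neither can be mistaken for the other. The routine direct method is appropriate, and extra echoes or components are unnecessary.

**Question 3. How should the technician reach a verdict?**

The early reading, E, contains solid and liquid signal, while the late reading, L, contains liquid signal only. With the calibrated dead-time factor f, solid fat content is 100·f(E − L)/[f(E − L) + L]. The technician should average duplicate tubes at each temperature, state the conditioning protocol and pass the lot if all three values meet the customer's limits.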